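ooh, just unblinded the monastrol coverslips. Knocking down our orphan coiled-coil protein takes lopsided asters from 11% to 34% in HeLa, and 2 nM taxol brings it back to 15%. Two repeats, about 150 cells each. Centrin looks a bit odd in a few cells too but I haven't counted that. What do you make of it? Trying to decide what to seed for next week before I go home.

That looks promising. A threefold rise that taxol largely reverses points to altered microtubule dynamics, but leaves the direction open. It's usually read as faster growth, yet losing a protein that promotes assembly can look the same. That may not hold for yours, so test it directly. The centrin could matter too, because extra or split centrosomes can also skew an aster, and taxol rescue doesn't exclude that. An off-target effect is the other possibility if this is one siRNA.

Tonight I'd seed for a third repeat with control, your siRNA and an independent one, each with and without 2 nM taxol. Add coverslips without monastrol for centrin and pericentrin, and a well per siRNA to check knockdown. Also seed glass-bottom dishes for EB3-GFP, since comet speed will tell you whether growth is faster or slower. Film about 15 monastrol-treated cells per condition at 37°C, every two seconds for a minute. Seed spare coverslips for regrowth: ice for an hour, rewarm, and fix a time course including time zero. Slower recovery of spindle volume suggests your protein supports assembly.

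Before transfecting, re-blind the coverslips you already have and count centrin foci in about 100 mitotic cells per condition, noting aster shape for each. Four is normal, and z-stacks help because the centrioles crowd together. If cells with normal centrioles are still lopsided, pursue dynamics. If asymmetry tracks with abnormal centrioles, or comet speed and regrowth are both unchanged, follow the centrosome instead. Extra dots could just be satellites, so confirm those with CP110 or CEP135.

Put the slides in the dark at 4°C, and the counting can wait until morning.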